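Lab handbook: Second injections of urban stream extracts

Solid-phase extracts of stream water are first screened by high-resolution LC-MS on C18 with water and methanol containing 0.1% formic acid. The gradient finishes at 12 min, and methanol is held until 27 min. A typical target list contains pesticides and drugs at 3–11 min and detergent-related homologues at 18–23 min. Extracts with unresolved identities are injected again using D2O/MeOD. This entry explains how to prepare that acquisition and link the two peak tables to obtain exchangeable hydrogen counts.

The second peak table comes from a separation in different solvents, so both masses and retention times can change. A fast gradient keeps most times nearly constant. During the hold, however, surfactants that combine a polar head with a long apolar tail may come off as much as 10 min or so sooner, as narrow peaks packed near the gradient's end. Copied windows would miss them.

1. Sort targets by compound type and by normal elution before or after 12 min, because this determines the window.
2. Give gradient targets about ±0.4 min to start with, since they seldom move far.
3. **Open every hold target's window at 10 min and close it after its normal retention time.** Use this range for both MS/MS and matching. Inspect 12–15 min first, where displaced surfactants tend to collect, but retain the whole range because some late compounds stay where they were.
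4. Count the hydrogens on O, N or S as n. Raise the normal m/z by (n+1) × 1.00628 for [M+D]⁺ or (n−1) × 1.00628 for [M−D]⁻, which accounts for the deuteron gained or lost.
5. Use an inclusion list with isolation of about 1 m/z. Signals roughly halve on average, although sharpened peaks can be taller. Check exact masses, as carbon-13 is only 0.0029 Da short of one deuterium shift.
6. Inject standards, including late surfactants, in both solvent systems. Plot one retention time against the other and narrow the gradient and hold windows separately. This check matters because the evidence comes from a single laboratory and column type, and pKa arguments can predict the wrong direction.
7. Verify each link using accurate mass, related fragments and orderly movement of the homologues. Fragments may pick up deuterium in the collision cell even from an unlabeled precursor.
8. When a late target is not found, examine the preceding full-scan data before adding run time, because it may already have eluted.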